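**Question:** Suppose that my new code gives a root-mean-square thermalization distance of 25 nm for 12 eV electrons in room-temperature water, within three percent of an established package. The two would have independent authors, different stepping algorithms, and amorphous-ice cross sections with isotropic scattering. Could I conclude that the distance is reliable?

**Best answer:** Both calculations draw on one description of a stand-in material. When two methods inherit the same premise, they inherit its errors too, so their agreement cannot test it.

Your match would support the programming. But ice elastic values, even correctly handled as momentum transfer, can scatter too feebly for the liquid, especially below 20 eV, for reasons not yet known. Both codes could overshoot together, and 25 nm would be about three times the 7–8 nm inferred from radiolysis.

Other labs' results are mixed, so test this directly. Rerun with liquid-derived elastic mean free paths and their matching angular distributions. Avoid tuning an ice multiplier until 12 eV looks right, because other energies can remain wrong. Before calling any distance reliable, compare with both the radiolysis separation at 8–14 eV and photoinjection distances below 2.5 eV.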